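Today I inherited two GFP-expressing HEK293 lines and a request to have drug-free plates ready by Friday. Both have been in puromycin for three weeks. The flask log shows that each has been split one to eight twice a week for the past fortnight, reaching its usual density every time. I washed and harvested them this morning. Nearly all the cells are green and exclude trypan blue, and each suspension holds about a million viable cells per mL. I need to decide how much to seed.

My first thought is whether these green, dye-excluding cells will actually grow. That is a real concern when a drug leaves cells arrested. Such cells can keep their membranes and fluorescent protein after losing the ability to divide, so staining can even put lines in the wrong order for recovery. In that situation I would follow independent washed cultures and estimate the fraction that regrow.

The flask log settles the matter, though. Refilling a flask after a one-to-eight split takes three doublings, and both lines have done that repeatedly with puromycin present. These are proliferating populations, and nothing has been added since that would arrest them. The viable count is a sound basis for seeding, and a separate recovery pilot would add nothing useful.

I will use the ordinary calculation, in which volume equals cells wanted divided by viable cells per mL. For 200,000 cells per well, that means 0.2 mL of each suspension, topped up with drug-free medium. I will prepare the usual number of plates and check confluence on Thursday.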